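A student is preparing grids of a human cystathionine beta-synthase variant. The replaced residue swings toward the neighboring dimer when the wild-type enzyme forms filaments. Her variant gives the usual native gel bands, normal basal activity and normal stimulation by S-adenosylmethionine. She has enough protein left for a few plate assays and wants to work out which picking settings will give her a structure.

Start from what produces each signal. Catalysis and stimulation need only dimers, so neither measures polymer length. Gel bands reflect association during electrophoresis, which need not persist on grids. Filaments and nearly all free dimers therefore both fit her data, and tracing would find only the former.

Filaments do depend on contacts between dimers, and a residue that reorients on assembly is part of those contacts. Losing them can reduce stability, so she should measure ΔTm = Tm(variant) − Tm(wild type), ideally beside a nonpolymerizing control. Because heat relieves this enzyme's autoinhibition, she should also compare half-activation temperatures after preheating. Lower values are warnings only, since domain destabilization lowers both.

It follows that she should blob-pick dimers first, boxed at 1.5–2 times their longest axis, with a larger pick for tetramers and no helical symmetry. Tracing is added if micrographs or reference-free classes show filaments.

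This reasoning has only preliminary imaging support. She can check it against wild type frozen at matching concentration and buffer, screening activator separately after confirming solubility.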